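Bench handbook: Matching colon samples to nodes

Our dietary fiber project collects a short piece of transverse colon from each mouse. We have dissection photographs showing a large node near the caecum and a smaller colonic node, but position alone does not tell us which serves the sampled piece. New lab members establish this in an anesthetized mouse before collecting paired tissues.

1. Choose black Chinese calligraphy ink, such as AMI, because it stays local and reaches the node within seconds.
2. Do not substitute India ink or graphite, which stay put without visibly draining.
3. Avoid 2% Evans blue or Chicago blue, which drain but spread too far to resolve segments.
4. Test your bottle in the ileum, since the evidence is qualitative and covers one brand per ink. Require a compact deposit and a darkened vessel and node within a minute.
5. Inject 10 µl beneath the colonic serosa while watching the nodes, because filling is rapid.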